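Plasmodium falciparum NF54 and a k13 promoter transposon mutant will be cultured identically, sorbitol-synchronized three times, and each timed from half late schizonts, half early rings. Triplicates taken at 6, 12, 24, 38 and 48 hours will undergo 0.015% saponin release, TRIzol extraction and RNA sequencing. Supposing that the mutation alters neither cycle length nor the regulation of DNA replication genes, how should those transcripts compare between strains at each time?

DNA replication transcripts vary strongly with parasite age, so a strain harvested a few hours later in its development could appear to regulate them differently. That would require a consistent offset, arising either at the start or through different rates of progression. Here both strains are synchronized three times, and each clock starts at that strain's own transition from schizonts to rings, which aligns them on the same biological event. With identical culture conditions and equal cycle lengths, there is no reason for them to drift apart. Any remaining timing error should be small relative to the many hours over which these genes rise and fall. Saponin release and extraction are also the same for both.

In each strain, transcripts for genes such as the MCM helicase subunits, PCNA and the replicative polymerases should be low at 6 and 12 hours, rising by 24, high in the trophozoite-to-schizont period through about 38, and lower again at 48. At all five times, their normalized levels should match between strains within replicate variation, with log2 fold changes near zero.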